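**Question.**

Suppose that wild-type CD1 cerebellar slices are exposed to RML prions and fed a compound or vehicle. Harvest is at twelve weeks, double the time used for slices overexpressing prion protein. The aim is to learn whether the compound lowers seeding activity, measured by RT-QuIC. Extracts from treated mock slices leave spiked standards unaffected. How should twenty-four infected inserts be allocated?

**Model answer.** Drug carried into the assay is the obvious concern, but the unaffected standards dispose of it.

The harvest date is adapted from a quicker system, which misleads when the measured response has yet to develop. Cells given the DNA-damaging drug illudin S, for instance, can seem to copy DNA almost normally if examined at once, probably because lesions take hours to form.

These slices do have such a delay. As in live mice, neuronal and synaptic loss comes late, so neuroprotection must be judged on days 140–168. However, the question concerns only prion load, which plateaus near day 77 in untreated tissue. Whether neurons die afterwards cannot change a comparison of seeding activity on day 84. Assign twelve inserts to each arm, balanced across donor animals, harvest at twelve weeks, and compare log seeding activity.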